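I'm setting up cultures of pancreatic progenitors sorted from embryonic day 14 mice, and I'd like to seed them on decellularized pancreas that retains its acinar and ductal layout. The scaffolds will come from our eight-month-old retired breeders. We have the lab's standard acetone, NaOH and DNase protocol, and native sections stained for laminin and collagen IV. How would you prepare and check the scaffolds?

Use your standard protocol. Collapse during cell removal is a concern when the scaffold comes from an embryo or newborn, whose matrix is probably too weak to stand alone. Such tissue needs a brief EDC crosslink beforehand, but the benefit is already smaller two weeks after birth. Your donors are eight months old, so their matrix is mature. The age of the cells you add later has no bearing on this, and you can proceed without crosslinking.

Keep the samples moving, and rinse generously with ultrapure water after the acetone, alkali and enzyme.

1. Dissect each pancreas, trim away fat, and cut pieces of the size your protocol specifies. Set one aside as a native reference.
2. Remove lipids with acetone for your usual adult time, renewing it halfway.
3. Transfer to NaOH at your standard concentration, and stop as soon as the pieces are transparent throughout. This endpoint deserves the most attention, since stopping early leaves cell material and prolonged alkali damages matrix.
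4. Digest residual DNA with DNase I at 37°C, using your established dose and time.
5. Wash in PBS with penicillin and streptomycin for three days.
6. Equilibrate in culture medium for 4 hours before seeding.

Examine sections and whole mounts beside the reference piece. Accept a batch when acinar and ductal spaces are open, laminin and collagen IV form continuous outlines, and nuclei, cytoplasm and E-cadherin are gone. If debris remains in the center, cut smaller pieces next time.

Expect alkali to remove most sulfated glycosaminoglycans. Cells placed on top may also stay largely on the surface, so section the seeded scaffolds to see how far they enter. Measure progenitor survival and differentiation directly against your usual culture conditions, since good architecture guarantees neither.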